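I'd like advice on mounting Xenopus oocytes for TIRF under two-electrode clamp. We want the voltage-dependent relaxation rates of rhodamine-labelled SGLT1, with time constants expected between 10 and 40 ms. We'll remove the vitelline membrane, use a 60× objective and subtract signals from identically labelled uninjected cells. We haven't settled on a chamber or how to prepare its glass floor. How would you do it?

Labelling of native proteins would be most people's concern, and your uninjected cells cover that.

I'd think harder about how current gets to a membrane resting on a nonconducting floor. The thinner the fluid layer beneath it, the higher the resistance and the longer it takes to change voltage. A peeled oocyte seals onto clean glass, so the very patch you image could take as long to charge as your transporter takes to relax. You would underestimate the rates, however sharp the electrode trace.

Rest the cell on a water-filled polymer cushion that conducts and is still thin enough for TIRF. Making glass less sticky with albumin leaves little clearance. Use polyethylenimine of about 750 kDa, and don't be put off by its positive charge. Set a silicone chamber on a rigorously cleaned coverslip, and fill it with about 8.6 mg/mL polymer in saline at pH 7.4. After 30 minutes, rinse well with saline and add the oocyte without draining. Check underside charging with di-8-ANEPPS, aiming for about 2 ms or less.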